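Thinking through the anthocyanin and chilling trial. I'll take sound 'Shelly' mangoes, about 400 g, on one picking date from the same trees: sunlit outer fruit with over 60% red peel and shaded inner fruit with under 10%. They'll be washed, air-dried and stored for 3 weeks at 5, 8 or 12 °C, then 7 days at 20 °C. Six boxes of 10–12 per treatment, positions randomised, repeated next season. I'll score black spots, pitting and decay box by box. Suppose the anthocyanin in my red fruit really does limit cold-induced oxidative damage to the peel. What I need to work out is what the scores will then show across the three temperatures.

Your temperatures span the useful range for mango. About 12 °C is normally safe, 8 °C is moderately chilling, and three weeks at 5 °C should injure susceptible peel. The week at 20 °C then lets latent damage and infections show.

A storage comparison like this assumes similar maturity, since less mature mangoes tend to be more sensitive to chilling. Canopy position can shift dry matter and ripening, so your groups may differ a little. However, red blush mainly reflects light exposure and is a poor guide to ripeness, and you have matched trees, date and size. To create or cancel a strong difference, one group would need to be substantially less mature, and I'd expect a smaller offset here. Firmness, flesh colour and dry matter on spare fruit at harvest would document it.

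Visual scoring also assumes that lesions are equally visible, which is easiest on green or yellow peel. Red could conceal faint discoloration and flatter your outer fruit. It is unlikely to hide developed black spots, sunken pits or rot, though, so it should mostly affect the mildest scores.

If your supposition holds, expect the gap to widen as temperature falls. At 5 °C, green fruit should have the most black spots and pitting, with red fruit clearly less affected, though not immune. At 8 °C, expect milder injury and a smaller advantage for red. At 12 °C, both should show little chilling injury and little difference. Decay should appear mainly during shelf life and be worse in chilled green fruit, whose damaged peel admits fungi. It need not follow the same temperature order, because fruit at 12 °C ripens further and can rot without chilling. That pattern would support your hypothesis, although it wouldn't separate anthocyanin from other protective effects of sunlight, such as increased flavonols.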